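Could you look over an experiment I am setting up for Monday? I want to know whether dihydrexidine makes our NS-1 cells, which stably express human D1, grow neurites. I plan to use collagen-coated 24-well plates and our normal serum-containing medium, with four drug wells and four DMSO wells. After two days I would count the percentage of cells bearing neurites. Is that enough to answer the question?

Drug versus DMSO is the standard comparison, but your DMSO wells will already be stimulated. NS-1 cells produce dopamine, and once they carry human D1, that dopamine makes them sprout. A real dihydrexidine effect could look small against this background.

Put 10 µM reserpine in both sets of wells. It depletes their dopamine and leaves the receptor free to respond. Add a third set with reserpine and 10 µM SKF81297, which brings outgrowth back within 48 hours and serves as your positive control. Keep DMSO equal throughout. Use spare wells for untreated parental and untreated D1 cells, so you can see the background and how far reserpine lowers it.

If you like, grow and plate the cells in 10 µM haloperidol beforehand. Rinse it out well the next day, as any that lingers may dampen the response. The cells sprout once it is gone, so you need reserpine either way.

Count at 48 hours, and call dihydrexidine active if it reproducibly raises the percentage above reserpine plus DMSO.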